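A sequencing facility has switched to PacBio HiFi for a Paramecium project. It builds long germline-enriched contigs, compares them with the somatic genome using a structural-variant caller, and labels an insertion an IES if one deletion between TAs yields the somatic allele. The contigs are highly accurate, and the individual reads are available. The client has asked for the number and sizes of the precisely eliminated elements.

**1. Do accurate long reads guarantee one call per element?**

They do not. Alignment scoring favours one long gap over two gaps surrounding a tiny retained spacer. Adjacent IESs therefore become one variant, which generally fails the facility's rule because a single deletion takes the spacer too.

**2. How can the facility recover them?**

It should gather failed variants and locally assemble uncalled sites where reads show clustered clipping or insertions. At each, it should find two close somatic TAs and match them, spacer included, inside the germline allele. Spacers can run from one base to the aligner's resolution limit. A valid split gives two TA-bounded elements of at least about 26 bp, each counted with one TA. Their sizes must sum to the variant's net length, and their removal must yield the exact somatic allele.

**3. What makes the revised count credible?**

Individual reads should span both elements and the spacer, and uncertain splits should be flagged. As this approach lacks benchmarking, the facility should also sequence sample amplicons from an independent extraction.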